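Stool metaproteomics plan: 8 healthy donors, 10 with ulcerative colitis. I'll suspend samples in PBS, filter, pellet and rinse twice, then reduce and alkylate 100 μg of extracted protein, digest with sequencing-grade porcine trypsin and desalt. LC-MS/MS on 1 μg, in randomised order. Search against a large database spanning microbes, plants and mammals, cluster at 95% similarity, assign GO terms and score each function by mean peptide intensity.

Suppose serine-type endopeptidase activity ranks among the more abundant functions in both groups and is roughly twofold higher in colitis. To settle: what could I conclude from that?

A serine protease can reach this measurement by several routes. A pancreatic or neutrophil enzyme travels through the gut, possibly meeting an inhibitor, and is then diluted in PBS. If free, it mostly leaves with the rinses, but if attached to mucus, debris or cells, it stays. A bacterial enzyme such as ClpP or HtrA remains inside its cell, which meets oxygen and loses nutrients during washing. That could provoke a stress response, but doubling these proteins specifically in colitis samples is unlikely during brief, cold handling. Each enzyme is then unfolded and digested, after which active, inhibited and precursor forms yield largely the same peptides.

Porcine trypsin arrives last and spends hours cutting sample proteins and, occasionally, itself. Its fragments can match the mammalian database and receive the same GO term. However, it is typically added at only 1–5% of the protein mass, and sequencing-grade enzyme is usually modified to resist autolysis. Its few intense peptides could lift the mean, but they join many from abundant host and microbial proteases. Every tube also receives the same dose, so a roughly constant contribution would tend to shrink the difference. Even if it supplied all the healthy signal, it could supply only about half the colitis signal. Porcine and human trypsins also differ enough to separate at 95% similarity, so removing the reagent's cluster and rescoring will show how much it affects the rank.

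The likeliest reading is that serine endopeptidases are well represented in washed stool pellets and are relatively more abundant in colitis, by roughly twofold on this score. The final rank and ratio should be reported with porcine trypsin excluded. Despite the GO label, the result describes protein abundance, and catalytic activity would need a substrate or activity-probe assay. The contributing peptides should show whether the increase comes from neutrophils, pancreas or microbes.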